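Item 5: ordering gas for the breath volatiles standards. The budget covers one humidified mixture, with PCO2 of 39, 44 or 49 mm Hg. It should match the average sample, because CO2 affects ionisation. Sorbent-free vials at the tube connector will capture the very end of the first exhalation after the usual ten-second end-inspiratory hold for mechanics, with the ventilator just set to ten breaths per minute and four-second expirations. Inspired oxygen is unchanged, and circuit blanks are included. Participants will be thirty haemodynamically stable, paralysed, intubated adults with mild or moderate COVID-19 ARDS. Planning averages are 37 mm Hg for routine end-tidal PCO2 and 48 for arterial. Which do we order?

The routine end-tidal value of 37 comes from breaths lasting perhaps three seconds, whereas this gas will have spent about fourteen seconds in the lung. Clean blanks and a perfectly certified cylinder would not help if I matched the wrong kind of breath, so I need to estimate how far CO2 climbs in that time.

It is tempting to treat 48 as a ceiling and split the difference at 44. But during a hold, alveolar gas approaches mixed venous PCO2, which with a stable circulation should be around 53 to 55. Arterial PCO2 during ordinary ventilation sets no limit on it.

Is there enough time? CO2 delivery of about 200 mL per minute would add over 45 mL in fourteen seconds. In an effective volume of two to three litres, allowing for tissue storage, that is roughly 11 to 16 mm Hg. Transfer slows as the gradient closes, so the real rise will be smaller, but well-perfused regions start in the forties and should reach the low fifties. The newly reduced rate can only add to this.

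The strongest argument for a lower mixture is the 11 mm Hg routine gap, since COVID-19 can obstruct pulmonary vessels. If that gap came entirely from unperfused alveoli, dilution would persist and the sample would stay in the low forties. That remains a risk, but in stable mild or moderate disease I expect much of the gap to reflect weakly perfused regions, incomplete emptying and shunt. The hold lets weakly perfused regions catch up and gases mix, the long expiration reaches slowly emptying regions, and shunt raises arterial CO2 without diluting exhaled gas.

Airway dead space should be cleared by the very end of expiration, and paralysis prevents an early breath from interrupting the hold. Unchanged inspired oxygen removes any new shift in haemoglobin's CO2 carriage, and the vials contain no sorbent to alter the gas.

Allowing for some remaining dilution, my estimate is 47 to 50, close to the arterial average. I would order the 49 mm Hg mixture.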